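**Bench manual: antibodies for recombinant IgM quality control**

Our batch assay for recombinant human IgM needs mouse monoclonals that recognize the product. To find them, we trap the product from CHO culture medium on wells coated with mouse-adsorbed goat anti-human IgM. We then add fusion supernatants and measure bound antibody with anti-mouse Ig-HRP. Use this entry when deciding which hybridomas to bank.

1. **Never bank on that signal alone.** Even adsorbed coats can hold mouse IgM, making irrelevant IgM producers look excellent.
2. **Develop a second plate with protein G-HRP.** It reports IgG without reporting IgM.
3. **Give that plate a F(ab')2 coat.** Whole goat IgG would attract protein G everywhere.
4. **Advance product-dependent wells positive on both plates.** Isotype the remaining hits, which may include weak IgGs.
5. **Challenge each coating lot with unrelated mouse IgM in the original assay, omitting product.** Experience with this artifact is limited, and lots can differ.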